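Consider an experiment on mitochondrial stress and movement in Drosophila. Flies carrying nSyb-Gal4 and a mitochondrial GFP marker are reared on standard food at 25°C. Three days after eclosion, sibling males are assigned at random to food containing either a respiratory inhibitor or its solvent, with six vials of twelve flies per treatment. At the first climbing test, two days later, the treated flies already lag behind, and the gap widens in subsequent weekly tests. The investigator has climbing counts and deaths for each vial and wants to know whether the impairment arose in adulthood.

An early climbing deficit calls for a look at when the perturbation could first have acted. This matters when an RNAi transgene is present throughout life and is supposedly held off until eclosion. At 25°C, for example, trimethoprim-stabilized Gal80-DD only partly represses nSyb-Gal4, and flies can emerge already damaged. Such experiments need rearing on 1 mM trimethoprim at 18°C, followed by checks for developmental leak.

Here, however, the flies first met the inhibitor as three-day-old adults. Their driver expresses only a marker, shared by both groups, and treatment was assigned after development had ended. The inhibitor could not have acted on larvae or pupae. Rearing at 25°C is appropriate, and the ordinary analysis can proceed.

1. For every vial and test day, divide the number of flies that passed the mark by the number tested. Average any repeated trials from the same session.
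2. Treat the vial as the replicate, since its occupants share food and handling. There are six replicates per treatment.
3. Plot each vial's score against days of exposure, together with the treatment means.
4. Fit a repeated-measures model with treatment, time and their interaction, allowing each vial its own baseline. The interaction tests whether the gap changes as exposure continues.
5. Report the difference from solvent controls at each age, with confidence intervals.
6. Show survival alongside climbing, because late scores describe only the flies that remain alive.

If the difference is clear against the variation among vials, conclude that exposure during adulthood impairs climbing. Its appearance within two days simply shows that the compound acts quickly. Feeding exposes many tissues, so the result does not identify neurons as the site of action, but the design does establish adult onset.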